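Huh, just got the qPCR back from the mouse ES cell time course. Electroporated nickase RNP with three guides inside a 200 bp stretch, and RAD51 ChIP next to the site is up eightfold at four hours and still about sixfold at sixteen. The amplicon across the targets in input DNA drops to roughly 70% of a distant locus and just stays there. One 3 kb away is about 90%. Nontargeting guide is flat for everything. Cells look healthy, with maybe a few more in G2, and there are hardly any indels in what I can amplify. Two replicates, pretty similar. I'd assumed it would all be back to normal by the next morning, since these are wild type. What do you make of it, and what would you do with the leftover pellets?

My best bet is that repair is working and the site keeps getting broken again. Recombination with the sister chromatid restores all three targets, RNP can remain active for a day or so, and ES cells spend most of their short cycle in S phase. That would give a plateau with sustained RAD51, few indels and healthy cells. The smaller loss at 3 kb fits resection, although 90% is close to qPCR noise.

The next possibility is a subset of slowly repaired breaks, which could explain the extra G2 cells. Your clustered guides might contribute: tandem H840A nickase sites can keep repair synthesis from finishing in egg extract, perhaps because bound Cas9 obstructs it, though whether this happens in cells is unknown. Also check the guide orientations, because nicks on opposite strands can make breaks without replication. Less likely, deletions that remove a primer site could hold you at 70% and escape your indel analysis, though they wouldn't explain the RAD51 alone.

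I'd use the pellets in this order:

- Extract genomic DNA and measure copy number across the targets and at about 0.5, 1, 3 and 10 kb on each side, ideally by ddPCR. This confirms the loss without sonication, and asymmetry would suggest fork-dependent breaks.
- Run a resection assay on the same DNA, comparing mock and restriction digests with amplicons spanning nearby restriction sites. Single-stranded DNA resists cutting, so a signal at sixteen hours means repair intermediates are still present. If the pellets are fixed, reverse the crosslinks without boiling.
- Try a 5 to 10 kb PCR across the site. Shorter products that accumulate with time would indicate deletions.
- Blot any spare material for Cas9. Its presence at sixteen hours would make renicking plausible.

The pellets can't cleanly separate repeated breakage from slow repair, so next time add 24, 48 and 72 hours and a single-guide arm. One guide will probably break fewer alleles, so judge recovery against each arm's own early drop. Recovery as Cas9 disappears would fit renicking or obstruction, while a lasting deficit after RAD51 has gone points to deletions. Count cells too, since outgrowth of undamaged ones can mimic recovery. For an actual repair rate, block new nicking at four hours with the anti-CRISPR protein AcrIIA4 and follow the decay. If three guides still recover more slowly than one, use one for your kinetics.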